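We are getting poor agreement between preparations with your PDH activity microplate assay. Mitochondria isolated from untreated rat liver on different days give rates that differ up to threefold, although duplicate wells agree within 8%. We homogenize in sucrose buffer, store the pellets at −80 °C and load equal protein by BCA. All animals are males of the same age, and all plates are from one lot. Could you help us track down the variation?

My best bet is that your preparations differ in PDH phosphorylation. Liver PDH is very sensitive to feeding state, and its kinases and phosphatases keep working during isolation, which plain sucrose buffer won't prevent. Your tight duplicates point to the samples, so I'd check these in order:

1. Test phosphorylation first. Run your highest and lowest preparations on one plate, with and without pretreatment with recombinant PDH phosphatase plus magnesium and calcium. If the rates converge, you have the cause. A blot for phospho-Ser293 and total E1 alpha is a good substitute. To preserve the native state in future, include 10 to 20 mM sodium fluoride and 5 mM dichloroacetate from homogenization onward. For total activity, omit fluoride and activate with phosphatase. Either way, standardize food access, anesthesia and time of collection.

2. Compare mitochondrial content. BCA also counts contaminating protein and any BSA from the isolation buffer. If citrate synthase activity or total E1 alpha tracks your rates, standardize the homogenization and spins, wash twice without BSA, and normalize to citrate synthase.

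3. Look for losses during storage or extraction. This is likeliest if low preparations stay low after phosphatase despite similar E1 alpha. Use protease inhibitors, freeze single-use aliquots, and bring every sample to the protocol's protein concentration before adding detergent. Keep to the specified clearing spin, since this large complex can sediment at high speeds.

4. Rule out differences between runs. If the untreated preparations agree once they share a plate, look at reagent age and reading temperature. Use initial linear slopes, and confirm that halving the load halves the rate.

Include an aliquot of one pooled preparation on every plate as a reference. If you need the in vivo activity and it still varies, switch to homogenates of freeze-clamped liver prepared with both inhibitors, which avoids drift during isolation.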